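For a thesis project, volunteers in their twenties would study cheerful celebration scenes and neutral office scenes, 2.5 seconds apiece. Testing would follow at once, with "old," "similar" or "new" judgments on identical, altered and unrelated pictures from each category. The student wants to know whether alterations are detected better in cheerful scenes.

Report two scores per participant and category, using response proportions: P(similar | altered) − P(similar | unrelated) and P(new | altered) − P(new | identical).

Altered pictures that escape an "old" answer are divided between "similar" and "new," so one score can gain at the other's expense. In young adults tested immediately, the first favors positive scenes and the second neutral ones, a weaker reversal than with negative scenes. Neither is the proven yardstick.

If yours diverge, write that the ranking depends on scoring. Try a forced choice between originals and their altered versions, with fresh items, before crediting either category.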